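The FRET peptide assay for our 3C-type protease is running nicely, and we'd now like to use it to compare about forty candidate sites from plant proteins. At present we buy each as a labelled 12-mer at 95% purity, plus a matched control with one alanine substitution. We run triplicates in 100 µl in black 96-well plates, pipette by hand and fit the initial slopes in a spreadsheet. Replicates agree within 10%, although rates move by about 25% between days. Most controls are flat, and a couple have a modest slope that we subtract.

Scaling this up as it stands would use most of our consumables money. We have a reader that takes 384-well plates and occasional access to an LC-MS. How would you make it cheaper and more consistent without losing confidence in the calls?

Peptides are probably your main cost, so I'd change what you buy first.

1. Screen crude, unlabelled 12-mers by LC-MS, in pools of five to ten with distinct substrate and product masses. Try 10 µM each, sampling at 0, 15, 60 and 240 minutes, with a known substrate and an inactive-enzyme control. Acid-quench and freeze everything for one session. Retest important negatives singly.
2. Buy purified FRET peptides and matched controls only for hits you need to rank. If LC-MS access is too scarce, screen small-scale crude FRET peptides instead, treating their rates as provisional.
3. Move to 20 µl in low-volume black 384-well plates with 0.01% Tween-20. Start with a multichannel pipette, spin and seal, and check a few existing substrates first.
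4. Use single-use enzyme aliquots, fresh reductant and a fixed temperature. Normalise to a reference peptide on every plate, which should remove much of the daily drift.
5. Work well below Km, fit the first 10% of cleavage, and convert slopes using each peptide's fully digested signal, so you can compare kcat/Km.

Put the two sloping controls on the LC-MS too, and stop subtracting them for now. They may be cut at a second site, or slowly at the mutated one, in which case subtraction can understate the real rate. Use each peptide's no-enzyme well as its blank. If your enzyme is a potyvirus NIa that prefers valine at P4, and P5 is also valine, an alanine at P1 may become P1' for a cut one residue upstream. If the product masses show that, try alanine at both P2 and P1.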